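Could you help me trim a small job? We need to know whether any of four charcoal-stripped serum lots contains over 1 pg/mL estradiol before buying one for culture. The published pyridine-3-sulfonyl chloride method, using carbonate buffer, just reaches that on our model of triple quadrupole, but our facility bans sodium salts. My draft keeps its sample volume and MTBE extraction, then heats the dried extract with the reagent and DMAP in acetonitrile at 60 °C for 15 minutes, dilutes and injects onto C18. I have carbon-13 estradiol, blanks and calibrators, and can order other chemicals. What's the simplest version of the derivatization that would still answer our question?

Your purchase will rest on seeing little or no peak, and a method that has lost sensitivity gives exactly that result with a contaminated lot. Since the published procedure only just reaches 1 pg/mL, I would judge each shortcut by whether it costs signal.

The extraction is unlikely to, because you have kept the volume and solvent, and stripped serum is a relatively forgiving matrix. Nor do I doubt that DMAP will promote sulfonylation of the phenol. In dry acetonitrile it could also encourage reaction at the 17-hydroxyl, though, which the aqueous buffer largely avoids, so your yield of the intended derivative would be uncertain.

The larger concern is injecting the mixture. DMAP is strongly basic, ionizes extremely well in positive electrospray and would be present in enormous excess. Most should elute early on C18, but its tail and carryover could suppress your derivative, and diluting enough to control that spends sensitivity you do not have. Carbon-13 estradiol corrects the ratio for such losses, but it cannot recover a peak that has sunk into the noise. Clean calibrators could also look acceptable while serum extracts fall short.

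Fortunately, sodium plays no part in the chemistry. The buffer only needs to deprotonate the phenol and absorb the acid released, which potassium carbonate and bicarbonate do equally well. Ammonium bicarbonate is a poor substitute because ammonia consumes sulfonyl chloride.

I would drop DMAP and follow the published derivatization with potassium buffer at the same concentration and pH. As the ban probably exists to keep involatile salts out of the source, extract the derivative into MTBE, dry it and reconstitute at the published final volume, clearing that workup with the facility. Run each lot both unspiked and with 1 pg/mL added, and accept a negative only where the addition is clearly measurable. I am confident the chemistry will transfer, and those four extra samples will show whether the narrow detection margin has survived.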